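How often have I taken a mutant's name for a full description? Today I read about cells with a scarce, shortened form of DNMT1, which maintains gene-silencing methyl marks on DNA. A gene can keep its marks in these cells yet become unusually easy to activate with other drugs, probably because the enzyme no longer gathers fellow repressors well.

Then I came to the enzymes that put isoleucine on transfer RNA. A standard mutation abolishes their error correction, but in some species it also slows the loading reaction, which happens far away in the protein. That remains unexplained. I see no common mechanism, only a pattern in which something presumed untouched has changed.

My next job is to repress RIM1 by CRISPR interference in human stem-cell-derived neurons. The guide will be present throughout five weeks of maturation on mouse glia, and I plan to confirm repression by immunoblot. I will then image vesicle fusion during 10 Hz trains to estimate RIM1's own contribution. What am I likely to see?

I am naming these cells after one loss, too, when interdependent components may fail together. RIM1 is my error correction, and the remaining release machinery is my untested loading reaction. Fusion will probably decline, but if that machinery has thinned out, I will overestimate what RIM1 does directly. Unlike the enzymologists, I have to look beyond the altered protein to other genes.

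There is a precedent in fly motor neurons, where prolonged RNAi against the scaffold Rbp takes unc-13 mRNA down by around half, nearly as far as Rbp itself, with cac and Rim also reduced. With another species and silencing method, I can only suspect the same. Still, neither my blot nor an off-target search could establish a single-gene perturbation.

I'll make UNC13A, RIMBP2, CACNA1A and CACNA1B primary readouts, using human-specific primers, two stable references and a non-targeting guide. I'll run enough differentiations to detect a 30–50% loss and check any decrease by synaptic staining. If a partner drops, I'll restore it before apportioning the defect.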